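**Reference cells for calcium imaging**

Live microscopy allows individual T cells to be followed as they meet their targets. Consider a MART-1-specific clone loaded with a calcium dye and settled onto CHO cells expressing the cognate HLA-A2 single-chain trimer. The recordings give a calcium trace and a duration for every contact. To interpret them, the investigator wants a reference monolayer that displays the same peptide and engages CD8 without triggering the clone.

Calcium traces arise when TCR engagement releases stored calcium and opens channels in the plasma membrane. Very few ligands are needed, so a merely weakened trimer may still produce signals. This makes the well-known K66A substitution an unreliable reference. Its effect varies with peptide and TCR, and it can lower surface display despite the peptide linker.

The preferred starting point is V152E, numbered on the mature heavy chain, which can eliminate activation while preserving expression and CD8 function. Introduce it into the MART-1 trimer and select stable clones with equally high mutant and wild-type HLA-A2 staining. Before imaging, require CD107a, IFN-γ and TNF to match untransfected controls after a three-hour coculture. Then compare the calcium traces with those on untransfected monolayers. Verify CD8 function by showing that a nonstimulatory V152E trimer boosts responses to scarce agonist on the same cell.

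These checks matter because V152E is established for just two specificities. Even a flat trace shows only an absence of signalling and does not prove an absence of binding.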